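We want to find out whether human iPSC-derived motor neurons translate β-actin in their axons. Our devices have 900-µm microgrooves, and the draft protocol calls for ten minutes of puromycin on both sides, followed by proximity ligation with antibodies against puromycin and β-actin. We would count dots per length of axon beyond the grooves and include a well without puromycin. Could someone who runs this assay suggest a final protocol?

The most important revision is to keep puromycin off the somatic side of your test devices. In embryonic rat cortical neurons, treating only the cell bodies for 15 minutes gives axonal signal for the ER membrane protein Rtn-1C across 750-µm grooves. A brief pulse and a long groove therefore cannot establish where a protein was made, and a well without puromycin says nothing about origin either.

It is unproven whether this happens with a soluble protein, human motor neurons or your dimensions. Take the rat conditions as your starting point, with a crossover check built in.

1. Add 1.8 µM puromycin to the axonal side alone for 15 minutes. Fix straight away and run the ligation assay.
2. Image the cell bodies in those same devices. They need to be virtually unlabelled, which shows that labelling has not crossed towards them.
3. In matched devices, expose axons to 40 nM emetine for 90 minutes and then give the same pulse. The remaining dots define your background.
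4. In another set, apply β-actin siRNA only to axons for 24 hours before labelling. A fall in dots supports the specificity of the signal.
5. Pulse sister devices only on the somatic side, using the same dose and time, and image both sides. Axonal dots above background mean that crossover occurs for β-actin in your cells. Direct axonal labelling should give more.

Finding crossover in step 5 would not spoil step 1. It might reflect movement of labelled peptides or spread of puromycin itself, and treating only the axons is sound in both cases.

Describe anything from your original two-sided protocol as newly synthesised β-actin of unresolved origin, unless you have excluded crossover. Base the claim of axonal translation on step 1 exceeding step 3, with virtually empty cell bodies in step 2.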